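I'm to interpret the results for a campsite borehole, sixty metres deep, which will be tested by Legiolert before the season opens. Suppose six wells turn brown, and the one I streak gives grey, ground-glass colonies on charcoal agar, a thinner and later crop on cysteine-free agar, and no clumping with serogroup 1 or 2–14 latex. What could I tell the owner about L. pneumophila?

I'd be judging identity by whether something behaves like most of its kind. Used as an absolute requirement, that standard rejects the genuine oddities, and nobody finds out because rejection ends the inquiry. I remember this from metabolite mass spectrometry, where an intensity filter can remove weak but real ions so early that no later adjustment recovers them.

My early filters would be the cysteine plate and the latex. If I stopped there, I'd write "false positive" and might reassure the owner about water that contains the organism.

Two failures feel conclusive, but some groundwater L. pneumophila show exactly this combination, for no known reason. Subculturing to exclude nutrient carryover wouldn't help, since their growth persists. Nor does the pattern prove identity, so I could say only "presumptive L. pneumophila, identification pending."

I'd then pellet 1 mL of well fluid at 13,000 × g for two minutes, resuspend in 200 µL of water, heat at 95°C for ten minutes, and put 1 µL into a 10 µL mip qPCR. A positive confirms the species. A negative sends me to the other five wells before I call the tray false.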